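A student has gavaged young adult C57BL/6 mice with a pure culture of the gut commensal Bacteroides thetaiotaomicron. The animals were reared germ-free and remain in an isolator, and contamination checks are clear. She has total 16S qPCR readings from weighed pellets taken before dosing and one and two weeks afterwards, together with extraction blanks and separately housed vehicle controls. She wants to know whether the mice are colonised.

Begin with what the assay counts. Universal primers amplify bacterial DNA regardless of its origin, so the measured total is

T = D + N + B,

where D comes from the introduced organism, N from other gut bacteria and B from background DNA in food and reagents.

In antibiotic-treated conventional mice, survivors can restore N within days. T may then look normal while D is zero, which is why those transfers must be confirmed by composition.

These animals were germ-free and have remained uncontaminated. Therefore N = 0, and D = T − B. The ordinary total count answers the question.

Convert each reading to copies per reaction with the standard curve, then calculate

copies per gram = copies per reaction × dilution factor × (elution volume / template volume) / pellet mass in grams.

Estimate B from the predose and vehicle pellets, using the blanks to check the reagents. An inoculum that merely passed through would fade within days. Counts that stay far above background at both one and two weeks therefore demonstrate colonisation, with no need to score donor and native variants.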